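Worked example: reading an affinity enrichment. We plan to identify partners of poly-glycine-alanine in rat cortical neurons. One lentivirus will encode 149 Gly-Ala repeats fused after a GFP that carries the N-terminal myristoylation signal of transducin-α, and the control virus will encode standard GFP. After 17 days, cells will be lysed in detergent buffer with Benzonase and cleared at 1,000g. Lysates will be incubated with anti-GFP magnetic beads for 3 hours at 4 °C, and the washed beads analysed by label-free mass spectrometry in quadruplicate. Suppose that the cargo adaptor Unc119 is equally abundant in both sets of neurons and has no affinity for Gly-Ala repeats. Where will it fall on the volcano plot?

A protein's position on the plot reflects every difference between the two baits. With equal abundance and no affinity for Gly-Ala, Unc119 might be expected near zero fold change. Binding to GFP itself would hardly alter that, because both baits contain GFP and such binding would largely cancel.

The tags are not identical, however. Only the poly-GA construct carries the transducin-α N-terminus, which will be acylated on its glycine after removal of the initiator methionine. Unc119 is a carrier for such proteins, and acylated transducin-α is a classic cargo. It buries the fatty acyl chain in a hydrophobic pocket and contacts the first few residues. The fusion therefore presents a specific, high-affinity ligand that standard GFP lacks.

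Detergent or aggregation could reduce recovery by competing for the pocket or hiding the tag, but either would have to abolish nearly all binding to erase the difference. That is unlikely in a lysate mild enough for immunoprecipitation. The bait is abundant, and the 1,000g spin leaves soluble fusion protein and small aggregates available to the beads.

Unc119 should therefore fall high on the poly-GA side of the volcano plot, significantly enriched and possibly undetected in the controls. It will look like a convincing partner although it binds only the lipidated tag. The proper control is GFP carrying the same myristoylation signal. Alternatively, removing the signal or making a G2A substitution in the fusion should return Unc119 to background.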